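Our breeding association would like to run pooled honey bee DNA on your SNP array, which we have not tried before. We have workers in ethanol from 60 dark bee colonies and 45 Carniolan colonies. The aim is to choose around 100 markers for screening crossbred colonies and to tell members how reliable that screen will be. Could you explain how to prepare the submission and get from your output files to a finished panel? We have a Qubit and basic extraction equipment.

Submit one pool per colony and estimate allele frequencies from signal intensities, since ordinary genotype calls are unsuitable for pools.

1. Dry the ethanol off 30 workers per colony and extract equal amounts of thorax together. Aim for about 50 ng/µl by Qubit in 20 to 50 µl, confirming our requirements when booking.

2. Add ten duplicate pools, a few known dark and Carniolan DNA mixtures, and about 48 individual workers, including hybrids, to anchor the genotype clusters.

3. Request normalised intensities and B allele frequencies with consistent allele coding. Drop SNPs that cluster or replicate poorly, and use PCA to exclude crossbred reference colonies.

4. Set aside a quarter of each group, keeping related colonies together, because testing on the selection colonies exaggerates accuracy.

5. Rank SNPs by frequency difference in the remainder. Choose about 120 across all 16 chromosomes, allowing for assay failures.

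6. Fix your pass threshold, then test the reserved colonies and mixtures of their DNA at 5, 10, 25 and 50% Carniolan on the final assay. If it measures pools poorly, type workers individually.

Even reserved pools can exaggerate divergence (Fst), possibly because rare shared alleles read as absent. If you also simulate crosses, measure the inflation by typing some workers both individually and pooled. Then replace pooled frequencies of 0 and 1 with 0.025 and 0.975 as a start, and shift the groups towards each other until panel Fst falls by at least that inflation.

Give members the detection rate at each mixture level and the false alarm rate, with confidence intervals. Even 15 pure colonies all passing leaves room for a false alarm rate near 20%, so keep adding reference colonies.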